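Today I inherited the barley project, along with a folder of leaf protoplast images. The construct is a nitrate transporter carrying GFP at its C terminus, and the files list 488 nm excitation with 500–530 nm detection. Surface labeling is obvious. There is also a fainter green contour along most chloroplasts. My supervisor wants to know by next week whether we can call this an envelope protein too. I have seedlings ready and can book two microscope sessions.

My first question is what makes that contour glow. I am tempted to trust it because it is green and membrane-shaped, but chloroplast autofluorescence can be both. Chlorophyll's distant red peak gives me no protection, and an envelope marker would only tell me where the light is.

I will spend the first session on lifetime imaging, bringing untransfected protoplasts to view at matched settings. In transfected cells, I need green-channel decays from the contour, the surface and the chloroplast interior. The surface is my GFP standard, probably around 2–3 ns. A contour with only the faster decay typical of chloroplasts gets recorded as background.

In the second session, I will scan wavelengths for better contrast, starting at 482 nm excitation and 525–542 nm detection. Losing the contour while the surface stays bright would also indicate autofluorescence. Those settings have little testing behind them, so I will give the lifetimes more weight.

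If the contour is GFP, markers come next. Otherwise, I will report the plasma membrane alone, noting that trace envelope amounts could escape detection.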